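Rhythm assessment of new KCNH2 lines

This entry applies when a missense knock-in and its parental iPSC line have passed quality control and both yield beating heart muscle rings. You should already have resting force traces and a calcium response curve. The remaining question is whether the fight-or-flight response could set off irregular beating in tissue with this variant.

1. Grow sympathetic organoids from both lines, confirming PHOX2B, TH and DBH. This is essential because the variant may make neurons fire excessively. Isoprenaline alone misses that and can make mutant beating more regular.
2. Join day-40 organoids to four-week rings and allow six weeks for innervation. Prepare spares, since around a third may be unresponsive.
3. Include parental, mutant and parental-muscle/mutant-neuron tissues. The mixed tissue reveals what the nerves contribute.
4. Take a baseline with calcium set for half-maximal force, then add 100 nM atropine, because the organoids also contain cholinergic cells.
5. Add 30 µM nicotine while recording. Score the first 30 seconds, as the effect may be brief.
6. Compare interval standard deviations with baseline and between groups. Look for extra beats, since acceleration alone widens the spread, and list nonresponders.
7. Run 1 µM isoprenaline and 1 µM propranolol pretreatment separately. Nerve-driven irregularity can persist through beta-blockade.
8. Give nicotine to uninnervated mutant rings to exclude direct action. The approach has limited validation, so every new line needs this check.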